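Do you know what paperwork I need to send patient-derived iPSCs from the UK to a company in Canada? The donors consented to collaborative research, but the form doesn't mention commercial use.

Settle consent before shipping, because collaborative research may not cover a company, particularly for product development. Ask your sponsor and research ethics committee for a written decision on the proposed use, sending the participant information sheet too. You may need to reconsent donors or substitute a commercially consented line.

Your contracts office should then arrange an MTA or licence covering use, onward transfer and third-party reprogramming restrictions. Coded donor or genomic data also need a data agreement, and UK adequacy for Canada covers only data subject to PIPEDA.

For shipping, prepare a customs invoice, pathogen and mycoplasma results, and a transport classification (exempt or UN3373, plus UN1845 for dry ice). Have the company confirm any PHAC or CFIA import requirements, mentioning mouse feeders or bovine components if present.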